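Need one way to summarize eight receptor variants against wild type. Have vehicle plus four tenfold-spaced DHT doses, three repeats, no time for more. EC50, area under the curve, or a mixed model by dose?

Use area under the curve. Four tenfold-spaced doses rarely pin down an EC50, especially for variants that never plateau, and a mixed model is more useful for asking which doses differ.

Within each repeat, subtract each receptor's vehicle value and calculate the trapezoidal area against log dose. Report it as a percentage of wild type, showing all three points. For statistics, analyze the areas before that conversion, using ANOVA with repeat as a block and Dunnett's comparisons to wild type. Log-transform them if they are all positive and spread grows with the mean.

Area blends potency with maximal response, so show the curves alongside it. Include the vehicle values too, since subtraction hides constitutive activity.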